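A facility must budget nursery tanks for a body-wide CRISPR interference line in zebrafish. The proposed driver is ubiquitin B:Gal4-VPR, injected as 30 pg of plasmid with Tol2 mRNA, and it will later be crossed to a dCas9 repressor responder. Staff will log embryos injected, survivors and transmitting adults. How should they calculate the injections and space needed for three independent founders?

The proposed 30 pg is double a dose at which this driver kills essentially all embryos. A founder must both survive and transmit, so expected founders equal N × s × t, for N injections, surviving fraction s and transmitting fraction t among survivors. With s near zero, no practical N suffices.

Replacing Gal4's DNA-binding domain with QF's raises s: most embryos tolerate QF-VPR at moderate doses. Founders remain hard to get, and lines can be weak, perhaps through selection for few copies. Switch to QF-VPR and a QUAS responder, estimate s and t in a pilot, then inject at least 3/(s × t) embryos and house 3/t adults.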